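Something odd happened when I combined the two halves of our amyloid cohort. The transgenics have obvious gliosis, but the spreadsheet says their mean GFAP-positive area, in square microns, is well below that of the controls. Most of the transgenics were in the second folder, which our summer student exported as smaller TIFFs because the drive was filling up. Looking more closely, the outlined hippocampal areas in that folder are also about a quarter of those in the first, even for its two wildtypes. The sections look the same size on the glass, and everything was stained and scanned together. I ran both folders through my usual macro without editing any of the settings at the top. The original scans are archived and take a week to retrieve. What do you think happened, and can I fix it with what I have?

Most likely the smaller TIFFs were downsampled by two in both width and height, and your macro applied the original pixel size to them. That leaves a quarter as many pixels, so every area comes out at a quarter of its true value. The shrunken wildtype hippocampi are the giveaway, and because most transgenics were in that folder, their mean was dragged down. You can very probably fix it today.

To confirm, measure the same anatomical span in pixels on matched sections from each folder, or ask the student for the export setting. Expect a twofold difference. Then look for a hard-coded scale at the top of the macro. If it reads the scale from the files instead, check Image > Properties, as the exports may have kept the old value.

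Rerun the second folder with the microns per pixel doubled, assuming the factor is exactly two. Also adjust any settings given in pixels, halving filter and background radii and quartering minimum particle areas. For a quick check beforehand, divide GFAP-positive area by hippocampal area in your existing spreadsheet. The scale error cancels, so the transgenics should come out higher. That percentage is usually the better readout anyway.

Recalibrating won't restore fine processes blurred by downsampling, which matters because resolution is now tied to genotype. For the final comparison, downsample copies of the first folder in the same way, ideally with the student's software and settings, and run everything with one calibration and threshold. Comparing those copies with their full-size versions shows how much resolution matters, and the two wildtypes provide a rough check across folders.

Check too that the export didn't change the bit depth or adjust contrast. A fixed conversion to 8-bit can be repeated on the first folder, but if each image was scaled automatically, a shared threshold isn't reliable and you'll want the originals. I'd request them now as a backup and carry on meanwhile.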